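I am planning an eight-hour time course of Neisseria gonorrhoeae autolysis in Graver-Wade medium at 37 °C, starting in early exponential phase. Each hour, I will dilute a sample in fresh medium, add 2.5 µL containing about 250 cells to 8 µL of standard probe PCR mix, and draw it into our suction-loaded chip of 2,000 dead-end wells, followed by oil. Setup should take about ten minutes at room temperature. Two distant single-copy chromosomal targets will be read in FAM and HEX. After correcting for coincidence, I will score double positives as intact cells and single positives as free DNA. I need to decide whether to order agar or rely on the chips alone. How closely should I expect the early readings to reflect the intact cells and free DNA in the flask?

Your scoring requires that cells intact in the flask stay intact until they are partitioned, and that the two targets separate in free DNA.

Crowding is manageable, since 250/2,000 = 0.125 cells per well at most. Failure to open cells is also unlikely, because gonococci lyse readily on heating. Distant targets should usually separate during pipetting, although freshly released chromosomes could remain linked and pass as cells.

The less secure step is the ten minutes before partitioning. Fresh medium should protect cells during dilution, but the loaded sample is 8/10.5, or about 76%, PCR mix. Such mixes are typically alkaline and may contain detergent, and gonococci are prone to autolysis in alkaline buffer that does not support growth. Magnesium and room temperature may slow this, but nothing stated shows that they prevent it. Lysis after sealing is harmless, whereas lysis before loading could look just like lysis in the flask.

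Gonococci also carry several chromosome copies, which would amplify the error. For illustration, with three copies per cell, losing 25 of your 250 cells could yield up to 25 × 3 × 2 = 150 single positives beside 250 − 25 = 225 intact cells. That could swamp the small amount of true free DNA expected early. Subtracting time zero would not reliably fix it, because fragility may change with growth phase.

I would order the agar. I expect the early chip readings to overstate free DNA and understate intact cells, possibly substantially. I am moderately confident of that direction, but cannot predict the size.

Plate each hourly dilution before it meets the PCR mix, treating colonies as an independent trend in viable units, since a diplococcus gives only one. Before the full run, also compare chips loaded from an early sample and from its gently prepared cell-free filtrate. A large excess of single positives in the whole sample would point to DNA released during setup.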